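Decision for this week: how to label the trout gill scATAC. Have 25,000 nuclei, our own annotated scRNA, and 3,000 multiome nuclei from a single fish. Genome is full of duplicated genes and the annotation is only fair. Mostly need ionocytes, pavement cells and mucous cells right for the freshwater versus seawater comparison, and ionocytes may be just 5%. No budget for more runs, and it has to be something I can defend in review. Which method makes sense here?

I'd use Seurat bridge integration, with your scRNA as the reference and the multiome as the bridge. It learns the relationship between accessibility and expression from paired measurements, whereas ordinary anchor transfer assumes each gene's activity score tracks its expression, which is shakier with incomplete annotation and duplicated genes.

First annotate the multiome RNA and count the ionocytes. At 5% you'd have about 150, which should support a broad label. Quantify both ATAC datasets on common peaks called per cluster, keep confidently mapped reads (MAPQ 30 or above), and start with LSI dimensions 2 to 30.

Also run the bridge with gene activity as its ATAC input (gene body plus 2 kb upstream, processed identically in bridge and query). This can label broad types better than peaks, probably because it is less sparse. Your annotation could cancel that gain, so choose by average per-type error in the holdout test below.

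The main weakness is that one fish represents only one salinity. Transfer broad cell types, compare scores between conditions, and inspect low-scoring clusters before discarding them, since they could be the other condition's ionocytes. If the bridge has fewer than roughly 50 ionocytes, or one condition maps poorly, cluster the ATAC and annotate it manually, using ordinary anchor transfer as a second opinion.

For review, hold out a fifth of the multiome at a time and report precision and recall for your three types. Add coverage plots at markers such as foxi3, atp1a1 paralogues and mucins, without defining ionocytes solely by salinity-responsive genes. Then test freshwater against seawater using pseudobulk peak counts per fish, since fish are your replicates.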